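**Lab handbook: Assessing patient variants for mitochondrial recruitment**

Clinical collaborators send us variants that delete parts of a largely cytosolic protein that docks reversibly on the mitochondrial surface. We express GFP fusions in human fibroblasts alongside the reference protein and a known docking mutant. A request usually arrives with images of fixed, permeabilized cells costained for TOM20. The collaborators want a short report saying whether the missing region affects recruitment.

The usual approach is to pass any variant whose staining follows TOM20, but processing can remove soluble protein and leave a severely impaired variant looking mitochondrial. This can happen even when the docking control looks dispersed. Processing can also dislodge a properly recruited variant. Base the report on live measurements.

1. **Match expression at near-native levels.** Excess protein can fill docking sites and lower the bound fraction.
2. **Label living cells with a red mitochondrial marker.** The organelle must be identifiable even when the variant fails to reach it.
3. **Acquire live confocal images at 37°C.** Preserve weak cytosolic signal and avoid saturation, since faint cytosol can hold most of the protein.
4. **Draw mitochondrial masks from the marker only.** This stops the variant from defining its own target. Begin at the image mean plus five standard deviations, and outline cells using the GFP channel mean. Inspect and tune these settings, then use one rule for everything.
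5. **Calculate the mitochondrial share.** Subtract background, divide summed GFP in the mask by summed whole-cell GFP, and multiply by 100. Sample about 20–30 cells per variant over independent transfections to capture variability.
6. **Compare with the reference protein and unfused GFP.** Normal recruitment may be modest, and cytosol inside the mask gives even unfused GFP a positive score.
7. **Image each construct after processing too.** Findings differ among laboratories, so establish whether this protein is affected.
8. **Test rescue in cells lacking the native activity.** Low recruitment does not prove absent binding or function. Sedimenting with total membranes does not prove mitochondrial targeting.

When only fixed material exists, report: "The variant appears mitochondrial [or dispersed] after fixation. Its effect on recruitment efficiency is undetermined."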